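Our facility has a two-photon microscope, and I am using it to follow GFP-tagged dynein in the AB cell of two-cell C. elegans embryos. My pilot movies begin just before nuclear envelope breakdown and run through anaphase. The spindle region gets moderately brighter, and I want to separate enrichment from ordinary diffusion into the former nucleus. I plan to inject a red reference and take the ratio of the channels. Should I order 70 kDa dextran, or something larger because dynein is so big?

**Best answer:** Order labeled polyethylene glycol (PEG) instead. The polymer matters more than the size here. In early worm embryos, dextran accumulates in the spindle region once the envelope opens, and large and small versions do so almost together. Two-photon excitation will record that accumulation just as a confocal would. Dynein's enrichment is modest, roughly one and a half times baseline, so a comparable rise in your denominator would wipe it out.

I would proceed as follows.

1. Obtain nonreactive PEG with a red dye such as rhodamine. PEG is bulky for its mass, and 20–40 kDa is a first guess for mimicking a 70 kDa protein. That will not match dynein, so be cautious about comparing entry rates. Confirm that intact nuclei exclude your choice.
2. Inject the gonad and allow at least three hours before imaging.
3. Record embryos containing only the tracer. The spindle-to-cytoplasm ratio should climb from a low value and flatten near one. If it clearly overshoots, switch dye or polymer.
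4. Check that final level against free GFP in separate embryos. GFP already enters intact nuclei, so ignore its timing.
5. Record dynein with PEG, and align the movies by tracer entry. Subtract background, mask the centrosomes, and measure mean spindle intensity S(t) in each channel.
6. Because your movies lack early baseline frames, use concurrent cytoplasmic intensity C(t) for both channels: N(t) = S(t)/C(t).
7. Plot both curves. After PEG flattens, compute E(t) = N_dynein(t)/N_PEG(t).
8. Present N with E. A large gap between dynein's N and E means the tracer needs another look.

An E above one shows enrichment beyond passive entry. It cannot prove specific binding, given that even dextran accumulates. The difference between the polymers is thinly documented and unexplained, and the PEG size and division are reasoned suggestions, so do not skip steps 3 and 4.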